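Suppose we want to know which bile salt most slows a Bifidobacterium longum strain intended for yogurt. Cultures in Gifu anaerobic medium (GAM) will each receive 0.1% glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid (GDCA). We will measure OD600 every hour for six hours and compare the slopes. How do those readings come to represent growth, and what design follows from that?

A reading combines light lost to cells with light lost to medium. Its rise therefore represents growth only while the medium's contribution is steady and the suspension mixes evenly. Solidification undermines both assumptions, and GAM seems to set gradually with 0.1% GDCA, though this is only informally observed.

It follows that flow must be checked first. Incubate each mixture, plus 0.05% GDCA, with and without cells for six hours, tilting hourly. Keep 0.1% wherever it flows. If GDCA flows only at 0.05%, use that and report the unequal doses. If both thicken, go lower or score growth on MRS agar.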